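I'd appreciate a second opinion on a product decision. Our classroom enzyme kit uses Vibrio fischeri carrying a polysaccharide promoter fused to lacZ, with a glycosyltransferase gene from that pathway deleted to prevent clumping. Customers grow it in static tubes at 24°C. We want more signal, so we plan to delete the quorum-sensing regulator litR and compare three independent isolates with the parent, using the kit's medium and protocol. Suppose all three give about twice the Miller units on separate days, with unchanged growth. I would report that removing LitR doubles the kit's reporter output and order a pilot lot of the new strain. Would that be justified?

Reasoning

The main question is whether doubled Miller units could reflect something other than more enzyme activity per amount of culture. Miller units divide by optical density, and removing LitR can alter biofilm behaviour, so extra aggregation in static tubes could distort the denominator. Here, though, both strains carry the glycosyltransferase deletion that prevents clumping, and growth is unchanged. An optical artefact large enough to explain a twofold difference is unlikely. Altered luminescence would not meaningfully affect an absorbance assay either.

Next, the parent is itself a mutant. Blocking polysaccharide synthesis could feed back on the promoter or change how strongly LitR affects it, so the same ratio might not hold in wild-type cells. That would matter for a general claim about regulation of the pathway. The proposed claim concerns only the kit, for which this parent is exactly the right comparison. Likewise, quorum-sensing effects can depend on medium, temperature and aeration, but the test uses the conditions customers will use.

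A secondary mutation or an unusually good assay day remains conceivable, but agreement among three independent isolates on separate days makes either a poor explanation. Whether LitR acts directly on the promoter does not affect the product decision.

Given those results, the conclusion would be justified with good confidence. Report that deleting litR approximately doubles reporter output in the kit strain under the kit's protocol, and order the pilot lot.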